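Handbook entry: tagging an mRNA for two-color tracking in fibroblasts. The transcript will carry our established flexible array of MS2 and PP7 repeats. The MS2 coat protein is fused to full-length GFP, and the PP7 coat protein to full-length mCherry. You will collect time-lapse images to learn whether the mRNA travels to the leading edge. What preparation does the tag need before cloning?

1. Check what each coat protein carries. Spacing becomes a concern when a rigid junction must unite split reporter halves, where the wrong spacer can extinguish signal. Here each carries a complete fluorescent protein, so no halves have to meet.
2. Keep the array's existing spacers. These flexible repeats already bind their coat proteins, which is all the labeling requires.
3. Include cells lacking the tagged transcript, as usual, to show the background from unbound protein.
4. Clone the array unchanged and start imaging, with no spacer screen.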